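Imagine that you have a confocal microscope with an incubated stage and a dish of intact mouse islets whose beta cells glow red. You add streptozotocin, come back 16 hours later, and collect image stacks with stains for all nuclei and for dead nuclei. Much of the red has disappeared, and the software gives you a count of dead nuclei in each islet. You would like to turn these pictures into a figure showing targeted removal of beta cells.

Count the surviving non-beta cells at several doses before you write "targeted". You have learned that this drug enters through GLUT2, so you expect the neighbours to live. Around 1 mM they generally do. At 1.5 mM, expect virtually the whole islet to die. Red disappears in both cases, and a dead nucleus tells you nothing about identity once its cell has lost the reporter. Cytokine cocktails likewise kill both kinds of cell.

So set up vehicle, 0.5, 1.0 and 1.5 mM, using fresh drug. Count living red cells, living non-red cells and dead cells, including those shed into the medium. Divide each living count by the total, then divide that fraction by the corresponding vehicle fraction. You want the red ratio down and the non-red ratio near one. If both are down, use less drug.

Microscopes can miss deep or drifting cells, so verify your choice by flow cytometry on dispersed sister islets pooled with their medium. And remember that these concentrations come from little evidence. Your own dose series has to locate the window.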